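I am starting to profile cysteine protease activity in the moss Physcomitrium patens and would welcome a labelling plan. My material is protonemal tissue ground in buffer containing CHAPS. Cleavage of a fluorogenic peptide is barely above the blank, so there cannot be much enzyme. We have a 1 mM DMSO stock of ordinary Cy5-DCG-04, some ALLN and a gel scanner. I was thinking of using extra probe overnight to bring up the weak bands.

Treat the probe with dilute base for an hour before it meets your extract. It comes as an ethyl ester, whose nonspecific labelling can swamp rare proteases in detergent lysates, and extra probe or an overnight incubation may make that worse. Base releases the free acid, which is probably more selective because its carboxylate helps seat it in the active site.

Add 8 µl water and 1 µl of 100 mM NaOH to 1 µl of your stock. Keep it dark at room temperature, and use it when the hour ends, since prolonged exposure can damage the epoxide and dye. Meanwhile, bring the extract to pH 5.5 with 50 mM sodium acetate and 2 mM DTT, and give control portions 10 µM ALLN for 30 minutes. Label each 50 µl portion with 0.5 µl probe for one hour, heat in reducing SDS buffer, then run and scan the gel.

The benefit is not established for moss, so include matching untreated-probe lanes. Look for ALLN-sensitive bands that persist while insensitive ones fade.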